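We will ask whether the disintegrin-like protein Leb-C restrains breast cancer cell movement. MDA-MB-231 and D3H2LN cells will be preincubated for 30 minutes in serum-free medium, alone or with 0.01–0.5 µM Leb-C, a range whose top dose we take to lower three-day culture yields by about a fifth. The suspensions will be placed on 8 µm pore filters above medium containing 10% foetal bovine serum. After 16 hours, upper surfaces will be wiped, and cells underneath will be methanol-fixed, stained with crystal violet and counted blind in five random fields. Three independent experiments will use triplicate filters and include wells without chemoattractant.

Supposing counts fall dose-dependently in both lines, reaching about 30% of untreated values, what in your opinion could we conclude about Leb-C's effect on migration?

Let's start with what a filter count relies on. It suits cells that stay similar in number during the assay, squeeze through the pores and remain attached underneath. MDA-MB-231 and its derivative D3H2LN are adherent, motile cells that fit well, so we need to ask whether Leb-C upsets those assumptions.

Could we simply have fewer cells? The top dose lowers yield by a fifth over 72 hours. Spread evenly, that is roughly a 5% deficit at 16 hours. Even if the whole loss happened immediately, we would count about 80% of control, and we are seeing 30%. To explain that, Leb-C would have to eliminate most cells overnight. Serum-free preincubation might increase their sensitivity somewhat, but it is brief, and serum then diffuses up from below. Cell loss is therefore unlikely to be more than a minor contributor.

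Next, our cells must grip the filter, which picks up vitronectin and fibronectin from serum. A disintegrin-like protein may weaken that grip, slowing both attachment and traction. That could contribute substantially, but it is also the expected way for such a protein to hinder migration. It limits what we say about mechanism while leaving the reduction in crossing real. If we later want to separate initial attachment from crawling speed, we can stain unwiped filters early or track cells treated after they have spread.

So we can conclude that Leb-C dose-dependently inhibits serum-stimulated transwell migration in both lines, by about 70% at the top dose, with the wells lacking attractant showing us the baseline. The effect is far too large to be explained by the modest growth suppression. It may well operate through adhesion, and we should describe it as reduced migration in vitro in two related lines, since these filters do not test invasion through matrix.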